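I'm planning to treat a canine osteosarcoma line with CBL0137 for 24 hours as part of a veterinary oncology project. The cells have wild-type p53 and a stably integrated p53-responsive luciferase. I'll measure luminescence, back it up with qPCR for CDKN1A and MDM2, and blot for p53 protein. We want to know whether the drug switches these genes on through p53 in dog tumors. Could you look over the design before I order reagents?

What stands out is that CBL0137 is an intercalator that destabilizes nucleosomes. In human cells it turns on an integrated p53 reporter without p53, and induces endogenous targets largely without it. Dog cells could well do the same, so even three rising readouts would leave your question open. Labs have had differing results, which makes it important to test your own line.

Make p53 knockout clones, verify them and pool them. Treat this pool and matched wild-type cells for 24 hours with vehicle, etoposide and closely spaced CBL0137 doses. Include several between 0.5 and 1.5 μM, where the reporter peaks narrowly in human HT1080 cells, and extend to either side. Measure luciferase and both transcripts. Give absolute increases alongside fold changes, since knockout can cut basal reporter output several hundredfold.

Etoposide should raise the readouts only in wild-type cells. Provided it does, attribute to p53 the CBL0137 responses that vanish in the knockout, and report a p53-independent component for any that stay clearly above vehicle and background.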